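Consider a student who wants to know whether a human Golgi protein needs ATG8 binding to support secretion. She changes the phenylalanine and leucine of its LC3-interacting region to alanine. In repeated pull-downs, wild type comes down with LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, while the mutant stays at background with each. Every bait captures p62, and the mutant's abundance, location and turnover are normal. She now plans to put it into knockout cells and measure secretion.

Should she go ahead? Yes. A double-alanine mutant can mislead you when it loses LC3B but holds on to other ATG8 paralogs, which may keep the protein working. When that possibility is open, you also delete the core with its C-terminal flank and test both versions against the whole family. But look at her baits. She has covered all six, and her mutant binds none detectably. A deletion would only add a risk of damaging something else. She should keep the smaller change and run her rescue beside wild type and empty vector.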